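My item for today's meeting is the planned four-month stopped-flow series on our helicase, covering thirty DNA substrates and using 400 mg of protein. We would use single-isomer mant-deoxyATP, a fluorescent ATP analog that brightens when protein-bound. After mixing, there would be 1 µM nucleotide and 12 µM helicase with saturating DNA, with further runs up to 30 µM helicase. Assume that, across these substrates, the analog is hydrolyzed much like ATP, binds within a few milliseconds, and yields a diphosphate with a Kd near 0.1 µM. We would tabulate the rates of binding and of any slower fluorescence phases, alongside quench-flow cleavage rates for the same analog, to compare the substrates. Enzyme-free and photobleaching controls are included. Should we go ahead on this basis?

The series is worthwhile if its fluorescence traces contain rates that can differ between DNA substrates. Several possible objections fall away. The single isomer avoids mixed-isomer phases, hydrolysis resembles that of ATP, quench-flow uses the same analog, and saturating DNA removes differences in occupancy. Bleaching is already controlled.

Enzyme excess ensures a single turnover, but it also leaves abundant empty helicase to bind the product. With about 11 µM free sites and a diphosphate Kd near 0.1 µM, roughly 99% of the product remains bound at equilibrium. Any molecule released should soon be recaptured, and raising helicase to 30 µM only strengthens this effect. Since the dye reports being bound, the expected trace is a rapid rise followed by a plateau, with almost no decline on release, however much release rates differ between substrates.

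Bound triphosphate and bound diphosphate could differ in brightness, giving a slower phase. So could a conformational change between binding and cleavage. Does losing the release signal harm the measurement of those steps? The plan is to compare binding, any slower phases and cleavage, and it makes no claim about release. If product did escape after cleavage, its dimming would overlap any slow rise and could shrink or cancel it. With the helicase at least a hundred times above the diphosphate Kd, only about 1% goes free, so that interference is negligible. Retention is what this design needs.

A slow phase can therefore be read as a change in the bound nucleotide's surroundings and set against quench-flow. One faster than cleavage would point to an earlier step, while one matching it would reflect cleavage or a step that limits it. A substrate with no slow phase still supplies a cleavage rate for the comparison.

Binding is fast, so it will be best resolved at 12 µM, and any rate that outruns the instrument should be entered as a lower bound. That speed also helps separate it from later events, and the runs up to 30 µM will show whether the slower rates level off with concentration.

Whether the substrates differ is the question the series exists to answer, and the stated conditions suit it. It should go ahead as planned across all thirty.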